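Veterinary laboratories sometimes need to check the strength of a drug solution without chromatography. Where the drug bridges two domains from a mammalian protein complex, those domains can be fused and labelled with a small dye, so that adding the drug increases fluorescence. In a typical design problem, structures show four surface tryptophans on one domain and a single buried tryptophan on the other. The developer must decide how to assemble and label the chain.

Tryptophan quenches a dye only when the two come into close contact. The sensor brightens because drug binding interrupts some of those contacts, so the domain next to the dye matters, and the two possible orders are not equivalent.

Begin with a short N-terminal tag containing one amber codon for the dye, trying ATTO520 first. Follow it with about eight flexible residues, the domain with four surface tryptophans, about fifteen flexible residues, and the other domain. Purify through a C-terminal tag to remove truncated chains.

Resist placing a second dye in the linker, as is done in some antibody sensors. The dyes may quench each other whether or not drug is bound, leaving a darker protein with a smaller response. Additional quenching is worthwhile only when binding undoes it.

Judge the result by fluorescence at saturation divided by fluorescence with solvent alone, and confirm saturable binding by titration. Expect modest brightening, on the order of tens of percent. These preferences derive from one domain pair in buffer, so build the reverse order too when resources permit.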